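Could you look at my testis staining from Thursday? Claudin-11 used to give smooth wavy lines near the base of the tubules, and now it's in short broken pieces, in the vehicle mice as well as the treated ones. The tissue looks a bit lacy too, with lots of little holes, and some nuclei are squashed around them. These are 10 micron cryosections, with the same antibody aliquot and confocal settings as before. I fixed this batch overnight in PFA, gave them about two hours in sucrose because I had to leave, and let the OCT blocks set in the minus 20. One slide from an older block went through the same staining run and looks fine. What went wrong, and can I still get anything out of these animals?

From your description, this is ice crystal damage from short sucrose infiltration and slow freezing. The affected vehicles and good older slide point to processing.

- If you have unfrozen tissue, leave it in 15% then 30% sucrose until it sinks, usually overnight. Freeze in OCT in isopentane on dry ice and store at minus 80.
- Refreezing won't repair these blocks, but try sections near the edges, which froze fastest, screening with a quick H&E.
- You can probably still assess gross germ cell loss and whether claudin-11 is present and basal. Don't score continuity or intensity.

Any opposite testes in paraffin could rescue the staining, while snap-frozen ones would suit a western. Even good sections cut the junction network edge-on and can hide breaks, so if you need continuity, take confocal stacks of whole-mounted tubules from new animals. Stain those for ZO-1, and test claudin-11 on control tubules first.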